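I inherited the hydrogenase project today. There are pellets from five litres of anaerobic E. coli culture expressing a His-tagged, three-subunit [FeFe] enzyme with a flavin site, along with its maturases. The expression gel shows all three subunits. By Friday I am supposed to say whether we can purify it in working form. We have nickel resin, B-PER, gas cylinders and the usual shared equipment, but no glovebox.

My biggest decision is how to open the cells. B-PER in a capped tube is tempting, but it could give me convincing bands with only a few percent of the attainable activity. I would then wrongly report a failed construct.

I will sonicate instead. Air need not put me off, because nitrogen-saturated buffers and argon over the pellet, suspension and extract can be enough protection.

I need 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. The additives stay in because detergent damage, oxidation and cofactor loss are all possible culprits. I will pulse at 20% amplitude, 5 seconds on and 5 off, for 40 minutes overall, keeping below 10 °C. Then I will spin in sealed tubes, load promptly and measure hydrogen-dependent benzyl viologen reduction per milligram in extract and eluate.

This preference rests on one enzyme, so mine might tolerate detergent. Only a split pellet with matched additives would convince me. I should also try buffers with and without fresh dithionite, if the resin tolerates it.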